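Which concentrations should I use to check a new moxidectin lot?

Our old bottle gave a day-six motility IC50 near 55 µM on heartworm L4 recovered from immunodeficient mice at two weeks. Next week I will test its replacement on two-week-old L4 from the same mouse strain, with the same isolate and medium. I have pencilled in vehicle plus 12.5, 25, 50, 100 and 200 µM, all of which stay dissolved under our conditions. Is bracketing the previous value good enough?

Yes, it is. Bracketing goes wrong when the earlier IC50 comes from cultured larvae and the new assay uses host-reared ones. Cultured L4 are stunted and can be far more sensitive, so that switch calls for doses two to three logs higher. Your 55 µM already comes from mouse-reared larvae of the same age and isolate, which makes it the right starting point. Run your twofold series as written, match the vehicle to the highest solvent level, and fit the curve as usual, checking that responses fall on both sides of 50%.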